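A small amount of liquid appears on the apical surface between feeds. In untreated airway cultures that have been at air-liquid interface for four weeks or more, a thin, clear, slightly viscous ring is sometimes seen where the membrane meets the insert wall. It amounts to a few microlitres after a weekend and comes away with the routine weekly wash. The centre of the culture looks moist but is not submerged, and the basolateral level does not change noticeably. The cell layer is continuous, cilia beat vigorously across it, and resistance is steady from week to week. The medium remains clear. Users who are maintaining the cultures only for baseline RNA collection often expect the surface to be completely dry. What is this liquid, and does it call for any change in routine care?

The liquid is normal airway surface liquid and mucus, and it calls for no change in care. Differentiated airway epithelium secretes mucins and maintains a thin fluid layer in which its cilia beat. In the body, these secretions are carried away. On an insert they have nowhere to go, so ciliary transport and surface tension collect them at the wall.

A few clear microlitres after a weekend, with vigorous beating and steady resistance, is what a healthy mature culture produces. Air-liquid interface simply means that no medium is added on top, and the surface should still glisten.

Keep the usual feeds and weekly wash. There is no need to aspirate the ring in between, which only risks scratching the cell layer. For baseline RNA, harvest at a consistent interval after the last wash and feed, such as 24 hours, because both can briefly alter gene expression.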